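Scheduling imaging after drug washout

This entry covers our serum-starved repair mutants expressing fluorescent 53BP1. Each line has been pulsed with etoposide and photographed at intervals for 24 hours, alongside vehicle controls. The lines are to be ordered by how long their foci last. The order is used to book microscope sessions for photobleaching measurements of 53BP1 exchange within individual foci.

These images arise as 53BP1 gathers on damaged chromatin and later disperses. Dispersal can occur without repair, so ranking mutants by remaining breaks would require a physical assay. Scheduling photobleaching depends only on visible foci, which makes counting them appropriate.

1. Apply one detection threshold throughout, so that counts are comparable.
2. Subtract each line's vehicle mean, because spontaneous foci vary.
3. Order lines by when excess foci fall to half their peak, and book sessions before then, so that targets remain.
4. Label the result "foci clearance," since that is what was measured.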